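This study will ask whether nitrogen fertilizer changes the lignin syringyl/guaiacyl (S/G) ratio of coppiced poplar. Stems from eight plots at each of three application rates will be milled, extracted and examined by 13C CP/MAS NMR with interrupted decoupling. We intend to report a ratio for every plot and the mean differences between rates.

Ratios will come from peak fitting, since pine-template subtraction yields about half the HSQC value and would understate fertilizer differences. Positions, widths and shapes will be set on one representative spectrum, leaving only amplitudes free. S/G will equal the area at 153 ppm over the combined areas at 148.5 and 146.5 ppm.

As performance varies between laboratories, a few low, middle and high plots will first undergo both calculations. If these agree, we will proceed with fitting. Otherwise, we will adopt whichever better matches HSQC on those plots, reporting only method-specific trends if neither comes close.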